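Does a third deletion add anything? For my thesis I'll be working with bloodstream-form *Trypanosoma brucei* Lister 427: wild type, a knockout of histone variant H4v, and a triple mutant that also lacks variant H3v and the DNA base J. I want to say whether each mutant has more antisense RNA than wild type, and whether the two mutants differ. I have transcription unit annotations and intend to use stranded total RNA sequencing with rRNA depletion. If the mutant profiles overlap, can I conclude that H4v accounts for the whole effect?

No. You need stranded poly(A)-selected libraries from the same RNA as well.

In bloodstream-form Lister 427, the triple mutant has broadly raised antisense with either preparation, but only poly(A) libraries clearly separate it from the H4v knockout. Your design would obscure the very difference you want. Switching entirely to poly(A) would cost you the other answer, since H4v loss alone nearly doubles antisense across whole units only in depleted libraries.

Here is how to run it.

1. Grow three independent cultures of each strain. If you can get a line lacking only J, include it as a positive control. In this background it gives antisense peaks near termination sites, seen only with poly(A) selection. Your H4v knockout already serves as the control for depletion.
2. Extract the RNA, treat it with DNase, and split each sample between the two preparations. Sharing the RNA keeps culture differences out of the comparison between library types. You will have eighteen libraries, or twenty-four with the J control.
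3. Map the reads and count the two strands separately in 5 kb windows advancing by 1 kb. Antisense means opposite to the direction of the annotated unit.
4. Express each count as reads per million mapped reads.
5. For every window, divide mutant poly(A) by wild-type poly(A), and mutant depleted by wild-type depleted. Never cross the types. Wild-type antisense signal in these cells is roughly ten to a hundred times higher with depletion, which would swamp a twofold effect.
6. Draw both sets of ratios against the unit boundaries. Score local peaks and unit-wide increases separately, and judge differences against the spread among cultures.

These are steady-state measurements, so attributing an increase to readthrough, as opposed to altered processing or stability, would take nascent RNA data. For your thesis question, make both library types and present the two ratio profiles side by side.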